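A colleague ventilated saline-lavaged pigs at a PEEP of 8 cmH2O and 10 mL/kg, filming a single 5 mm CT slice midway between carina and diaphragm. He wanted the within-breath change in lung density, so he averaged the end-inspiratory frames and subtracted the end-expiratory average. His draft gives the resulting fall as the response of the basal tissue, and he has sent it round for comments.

Please describe this as a fixed-plane fall that is probably conservative. Inspiration draws cranial tissue into your slice. Basal collapse might suggest that this tissue is better aerated, but only the nearest millimetres count, and there density climbs towards the hila at approximately 3 HU/mm. Motion therefore masks some of your effect.

The tissue's change is estimated as observed change minus gradient times caudal displacement, so 3 mm of travel would conceal about 9 HU. That estimate is unvalidated and reports elsewhere conflict, so verify the gradient with adjacent slices during ventilation.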